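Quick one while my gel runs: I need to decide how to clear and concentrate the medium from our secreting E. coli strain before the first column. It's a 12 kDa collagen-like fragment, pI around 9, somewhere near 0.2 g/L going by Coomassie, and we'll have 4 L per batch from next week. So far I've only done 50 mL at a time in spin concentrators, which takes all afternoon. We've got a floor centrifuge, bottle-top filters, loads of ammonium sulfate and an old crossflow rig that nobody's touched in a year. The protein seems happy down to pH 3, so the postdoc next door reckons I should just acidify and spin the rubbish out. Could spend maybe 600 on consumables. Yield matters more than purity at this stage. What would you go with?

I'd spin, filter and load straight onto a cation exchanger. At pI 9 your fragment should bind well, so the column does the concentrating.

Spin at 10,000 g for 30 minutes at 4 °C, adjust to pH 5 with acetic acid, respin if cloudy and filter at 0.45 µm. Dilute to about 5 mS/cm, typically two- to fourfold. Load onto 50 mL of SP Sepharose Fast Flow in 20 mM sodium acetate, pH 5, overnight in the cold at around 15 mL/min. Wash, then elute with 0.5 M NaCl and strip with 1 M. You should end up with 100 to 200 mL, and resin plus filters should roughly fit your budget.

Try 50 mL on a 1 mL column first, and run the pellet, flow-through and eluate on a gel. Test pH 3 the same way before taking the postdoc's advice, because even an acid-stable protein can come down with DNA and host proteins. Follow elution at 214 to 220 nm, since collagen-like fragments often barely absorb at 280.

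If binding is poor, use ammonium sulfate, testing 40, 60 and 80% saturation, though recovery can be patchy at 0.2 g/L and you'll need to desalt. The crossflow rig is worth reviving if dilution becomes a chore, provided you can get a new 3 kDa membrane within budget.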